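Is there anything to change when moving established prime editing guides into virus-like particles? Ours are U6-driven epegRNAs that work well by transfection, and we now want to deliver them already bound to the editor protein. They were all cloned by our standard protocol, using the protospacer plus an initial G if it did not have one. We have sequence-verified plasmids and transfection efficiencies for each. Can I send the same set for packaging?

The words "plus an initial G" mean that some of your spacers are 21 nucleotides long. Transfection often masks the cost of this by continually replacing guide and editor. A particle's cargo is limited and short-lived, and the extra base probably hinders an epegRNA's already weak association with Cas9. Some targets lose something like three- to fivefold in editing.

Guides whose protospacers naturally start with G need no spacer change. Reclone the rest as native 20-mers, even those starting with T. Preferably make a partner for each with G substituted at position one, and check that the backbone and overhangs leave the length at 20.

Support for this comes from a small number of sites in cell culture, and not every first base is necessarily transcribed equally well. Package old and new versions together, therefore, and test replicated dilutions at equal particle counts. Sequence after about three days, and keep whichever gives the highest share of correct, indel-free reads among all aligned reads at subsaturating doses.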